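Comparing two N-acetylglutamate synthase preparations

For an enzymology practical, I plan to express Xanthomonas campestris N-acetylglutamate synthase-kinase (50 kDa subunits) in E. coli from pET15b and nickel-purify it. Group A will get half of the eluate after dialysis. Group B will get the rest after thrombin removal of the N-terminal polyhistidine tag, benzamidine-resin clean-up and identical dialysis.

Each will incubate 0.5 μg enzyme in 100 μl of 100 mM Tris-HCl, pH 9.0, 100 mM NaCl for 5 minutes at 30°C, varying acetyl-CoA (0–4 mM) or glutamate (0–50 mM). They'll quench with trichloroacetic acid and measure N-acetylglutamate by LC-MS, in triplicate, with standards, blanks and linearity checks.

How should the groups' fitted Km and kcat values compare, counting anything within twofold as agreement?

Your enzyme molecules fold, assemble and pass through the nickel column together, so any difference has to arise after the split. Group A's keep a flexible extension of about 2 kDa. Could that disturb catalysis? It sits at the start of the kinase domain, whereas acetyl-CoA and glutamate bind in the C-terminal acetyltransferase domain. At pH 9 its histidines are essentially uncharged, and the salt screens its few other charges. A twofold shift would require it to obstruct that separate site or appreciably alter the oligomer, and neither is likely. Its mass changes the calculated kcat by only about 4%.

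Group B's molecules spend extra hours with thrombin and then meet the benzamidine resin, so they could be nicked or partly inactivated. However, thrombin strongly prefers the exposed linker site, and about half the remaining protein would have to be inactive to breach your limit. Simple losses drop out when you measure concentration after dialysis. Both preparations then enter the same buffer at roughly 100 nM subunits and work for five mild minutes, with your linearity checks covering decay or substrate depletion.

Expect the groups to agree within twofold on kcat and on the Km values for both acetyl-CoA and glutamate.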